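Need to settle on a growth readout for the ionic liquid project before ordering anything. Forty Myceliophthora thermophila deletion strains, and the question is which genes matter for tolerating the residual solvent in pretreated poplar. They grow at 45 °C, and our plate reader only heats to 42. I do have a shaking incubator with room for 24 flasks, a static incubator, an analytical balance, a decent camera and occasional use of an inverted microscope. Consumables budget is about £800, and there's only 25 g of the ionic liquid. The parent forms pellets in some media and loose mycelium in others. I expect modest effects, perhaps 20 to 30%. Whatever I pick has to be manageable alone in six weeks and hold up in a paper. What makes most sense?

I'd use radial growth on agar at 45 °C for all forty, then confirm the best few by dry weight in flasks. Agar avoids the pellet problem, uses little solvent and should resolve a 20% difference.

- In week one, test the parent at 0, 0.25, 0.5, 1 and 2% ionic liquid, adjusting the range if needed, and pick a dose that slows it by 30 to 50%. Use buffered defined medium and add filter-sterilised, pH-matched solvent after autoclaving.
- In weeks two to four, run three independent rounds with and without solvent, using 8 mL per 60 mm plate and several parent plates each round. Spot 2 µL containing about 1,000 spores in the centre.
- Photograph with a ruler twice daily until colonies near the edge, then measure in ImageJ. Take the slope of radius against time, which separates slow extension from late germination.
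- In weeks five and six, grow five hits and the parent in 20 mL cultures, with and without solvent, in duplicate. That fills your 24 flasks, so run it three times. Harvest whole flasks before growth plateaus, then wash and dry to constant weight.

At 1%, allow roughly 2 g for the pilot, 11 g for the screen and 7 g for flasks. If you need a higher dose, screen in 35 mm dishes with 3 mL and photograph more often. Plates and filters should fit comfortably within £800.

Compare each strain's treated to untreated ratio with the parent's by testing the strain by treatment interaction on log rates, with round as a block and correction for multiple comparisons. For the paper, back key hits with an independent deletion isolate or complementation. If a reproducible agar hit looks normal in flasks, verify it on agar and report both results, since sensitivity may differ between surface and submerged growth.

Drying is the main trap at 45 °C because it concentrates the solvent, so keep plates in a loosely closed humid box and shuffle their positions. If colony edges prove too diffuse, screen by dry weight in 5 mL tube cultures instead. Use the microscope for germination counts if a strain starts late but then grows normally.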